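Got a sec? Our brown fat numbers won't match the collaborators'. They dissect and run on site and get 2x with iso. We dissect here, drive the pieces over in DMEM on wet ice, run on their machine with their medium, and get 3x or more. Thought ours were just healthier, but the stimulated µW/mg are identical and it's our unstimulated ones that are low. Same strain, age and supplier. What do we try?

Try transporting at 37 °C. My best bet is the ice: chilling can roughly halve brown fat's basal heat, even after rewarming, while leaving stimulated output intact. That inflates your ratio, so it doesn't show healthier tissue. Pieces keep their basal output well for up to six hours in warm high-glucose DMEM with stabilised glutamine, HEPES and 1% BSA. Cold BIOPS preservation buffer won't fix it, and don't assume room temperature is safe. A short spell on ice may matter less, so check with your own journey time.

1. Run a split test at their site. Have one person dissect three or four mice and divide each animal's fat three ways: run immediately, held on ice for your usual journey time, and held equally long at 37 °C. Use your transport DMEM for both holds, keeping pH steady with 25 mM HEPES, then measure basal and iso heat.
2. If only the iced pieces are low, it's the cold. Transport warm in a prewarmed insulated box, and don't count on a brief recovery at 37 °C to undo chilling.
3. If both held groups are low, it's the time or the transport medium. Their fresh tissue may still be driven by noradrenaline released around euthanasia, which wears off during your drive. Repeat the hold in their assay medium. If that restores basal heat, travel in it. Otherwise, give tissue from both sites the same interval before measurement.
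4. If all three match, look at the mice and dissection. Cooler housing, handling stress and euthanasia method can all shift basal activity, and isoflurane suppresses brown fat thermogenesis. Match these and the time of day. If the gap persists, house one batch at a single site and have both teams dissect.

Before using any mice, overlay your existing unstimulated traces. Yours creeping upwards suggests recovery from cold, while theirs falling towards yours suggests fading adrenergic drive. If they converge, a later analysis window may help, but the effect of cold can persist through the run. Propranolol at about 1 µM in separate fresh vials can help confirm residual drive.

Meanwhile, report absolute basal and stimulated µW/mg, because fold change is so sensitive to the denominator, and compare treatments only against controls handled at the same site.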